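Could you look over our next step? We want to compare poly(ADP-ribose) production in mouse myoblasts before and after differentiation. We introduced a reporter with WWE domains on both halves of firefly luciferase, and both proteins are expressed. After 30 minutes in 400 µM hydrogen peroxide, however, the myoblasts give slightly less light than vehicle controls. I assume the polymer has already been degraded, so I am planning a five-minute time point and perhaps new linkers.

Cut the peroxide about tenfold before touching the timing or linkers. The useful range for such reporters is approximately 12.5–50 µM at 30 minutes. At 400 µM, light output can be suppressed while polymer is still present, so your result demonstrates neither decay nor a faulty construct.

Tomorrow, seed 96-well plates with 10,000 cells per well and eight wells per condition. If you can, include myoblasts expressing the same reporter with the binding-dead R163A WWE domain on its N-terminal half.

The following day, apply vehicle or seven doubling doses ending at 200 µM. Keep your half-hour treatment, then refeed with 150 µg/mL D-luciferin in medium and read at four minutes.

Plot the ratio of treated mean to vehicle mean for each construct. An increase confined to the intact sensor indicates poly(ADP-ribose), whereas a shared decrease indicates a readout artifact. Work below the peak, and verify that PARP inhibition weakens the response and PARG inhibition strengthens it.

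That range comes from osteosarcoma cells and may not transfer to muscle, so titrate the myotubes separately.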